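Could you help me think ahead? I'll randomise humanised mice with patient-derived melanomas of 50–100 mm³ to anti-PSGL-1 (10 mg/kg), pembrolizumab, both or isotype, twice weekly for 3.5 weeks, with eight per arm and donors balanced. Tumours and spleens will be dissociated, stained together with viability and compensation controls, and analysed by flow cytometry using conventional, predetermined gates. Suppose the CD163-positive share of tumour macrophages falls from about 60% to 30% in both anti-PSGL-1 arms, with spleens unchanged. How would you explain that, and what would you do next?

A fall in both anti-PSGL-1 arms points to that antibody, assuming pembrolizumab alone resembles isotype. PSGL-1 is expressed on human myeloid cells and can restrain inflammatory activation, so a shift away from a suppressive macrophage state is plausible. Unchanged spleens fit an effect that depends on the tumour environment.

Could the predetermined gates create it? They would have to misclassify about 30% of macrophages selectively in the treated tumours. With randomised, donor-balanced samples stained together, a slightly misplaced gate would affect all arms and could alter the size of a difference, but it would hardly invent one. Fixing gates in advance also protects against analyst bias. Overlaying the CD163 histograms will show whether you have a general dimming or a loss of one population. CD163 can be shed during dissociation, but shared processing makes that an unlikely explanation for a treatment-specific halving too.

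The more substantial question is what changed the proportion. Existing macrophages could have changed state, CD163-positive cells could have been lost, or CD163-negative cells could have arrived. Dilution alone would require the total to double, while selective loss would require about 70% of the positive cells to disappear. Either is possible over 3.5 weeks, and both would be real treatment effects.

I would read this as a real anti-PSGL-1-driven shift in tumour macrophages, most likely repolarisation towards a more inflammatory state, that doesn't require PD-1 blockade. Next, count both subsets per milligram of tumour and confirm the change in sections. Profile sorted human macrophages for CD206, CD86, HLA-DR and cytokines, and test whether they suppress T cells less. Treating isolated tumour macrophages ex vivo, with viability measured and an Fc-silent antibody for comparison, would distinguish direct reprogramming from depletion. Then relate the shift to CD8 T-cell activity and tumour growth to see whether the combination adds benefit.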